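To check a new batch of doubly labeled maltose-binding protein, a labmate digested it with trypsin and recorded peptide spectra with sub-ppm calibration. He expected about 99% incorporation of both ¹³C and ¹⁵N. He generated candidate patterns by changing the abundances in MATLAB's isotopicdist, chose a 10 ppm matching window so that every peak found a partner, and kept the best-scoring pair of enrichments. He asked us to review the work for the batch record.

Redo the fit with a direct centroid calculator, such as emass, and a 1 ppm window. At this enrichment, isotopicdist can itself put peptide peaks more than 5 ppm out of place, and his generous window would conceal that. It also discards what distinguishes the labels, whose mass shifts differ by just 6.3 mDa, so incorrect pairs can score well. The simulator's error is only sparsely documented, and no fixed offset should be subtracted. He can measure it by comparing a 100% simulation with the fully labeled mass summed by hand.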